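A few millimetres of fat lie between a cyclist's thigh muscle and an optical oxygen probe. Readings at two detector distances can agree, yet both probably understate the muscle's oxygen drop, because both light paths sample fat. Agreement cannot expose an error that measurements have in common.

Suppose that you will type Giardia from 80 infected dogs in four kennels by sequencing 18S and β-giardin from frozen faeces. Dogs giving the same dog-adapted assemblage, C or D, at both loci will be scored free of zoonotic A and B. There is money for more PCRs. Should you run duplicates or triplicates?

Either choice repeats tests that may be insensitive to the same thing, which adds confidence while preserving the bias.

| Muscle | Dogs |
|---|---|
| Two detector distances | Two loci |
| Both sample fat | Both probably favour certain members of a mixture |
| Oxygen drop understated | Zoonotic carriage understated |

The match is one of logic only. Fat thickness can be measured, whereas a hidden assemblage must be sought with different primers.

**What to learn:** 18S and β-giardin both often miss assemblage B, so clean, concordant sequences cannot clear a dog. Spend the money first on glutamate dehydrogenase for all 80 samples, and consider assemblage-specific PCRs, since that locus often fails. Score "yes" for reliable A or B anywhere. Score "none detected" only when assays able to reveal both in mixtures have worked, and leave the other dogs "undetermined".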